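How can a biofilm respond strongly while its assay barely moves? I've been reading that the usual method dissolves all the stain in a well, pooling the ring at the air surface with the film on the bottom. Oxygen-free respiration can thicken mainly the bottom film, and a heavy ring then hides the gain. Looking before dissolving reveals it.

My note to self is that any pooled figure can bury a change in one part.

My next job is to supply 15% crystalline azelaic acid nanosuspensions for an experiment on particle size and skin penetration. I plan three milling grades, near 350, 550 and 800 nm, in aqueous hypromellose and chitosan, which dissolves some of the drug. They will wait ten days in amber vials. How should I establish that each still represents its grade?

I would reach for dynamic light scattering (DLS), but its Z-average is another single figure for a mixture. The plentiful nanoparticles are my ring, and any recrystallised needles are my bottom film. Needles can appear while Z-average and polydispersity hold steady, so I could credit nanoparticles with the behaviour of a partly coarse sample. Unlike the stain, the needles probably often miss measurement altogether by settling or escaping sampling, so I need another instrument.

Microscopy must come before I certify any grade. The 350 nm one may be most at risk, especially if kept warm, because finer crystals dissolve more readily and feed larger ones. I'll examine redispersed, undiluted samples at 200× and 500×, fresh and on the day of use, with DLS alongside. Any batch with needles longer than 2 µm stays out of the experiment.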